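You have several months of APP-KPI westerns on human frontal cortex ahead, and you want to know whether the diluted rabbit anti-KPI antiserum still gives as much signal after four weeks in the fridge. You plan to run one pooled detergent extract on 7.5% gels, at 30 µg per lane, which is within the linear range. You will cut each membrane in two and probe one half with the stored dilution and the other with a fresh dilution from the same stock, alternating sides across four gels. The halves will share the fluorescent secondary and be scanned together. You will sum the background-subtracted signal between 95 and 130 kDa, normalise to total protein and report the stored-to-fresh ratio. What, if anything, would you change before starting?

The question here is narrow, namely whether a dilution kept for four weeks gives as much signal as a fresh one on the same material. One pooled extract removes differences between brains, and splitting each membrane makes the comparison share a gel and a transfer. The straightforward answer is to go ahead.

Suppose the ratio came out near one, yet the stored antibody had really lost activity against APP. The most plausible explanation would be that something else in the 95 to 130 kDa window was holding up the signal. APLP2 is a candidate, because it has a related Kunitz domain and runs in that region. But to hide a loss, the cross-reacting antibodies would have to contribute much of the signal and survive storage while the APP-reactive ones decayed. They are all immunoglobulins in the same tube, so I see little reason to expect that. Band identity matters for your later biological claims, but is unlikely to distort this ratio.

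Antibody excess could also conceal some decay. However, if the working dilution still delivers the same signal under your normal conditions, that answers your practical question. Saturation from too much protein is already covered by your linear range.

Uneven transfer is handled by alternating sides and normalising to total protein, while the shared secondary and scan remove most detection differences. Summing the window is sensible too, since it avoids having to divide overlapping mature and immature forms. Four gels should expose a substantial loss, although they may not resolve a few percent.

I would run it unchanged. Calculate one ratio per gel and report all four alongside their geometric mean and confidence interval, having decided beforehand how much loss you would tolerate. I am confident this will give you a fair test of four weeks in the fridge, provided the dilution is stored as it will be during the project.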